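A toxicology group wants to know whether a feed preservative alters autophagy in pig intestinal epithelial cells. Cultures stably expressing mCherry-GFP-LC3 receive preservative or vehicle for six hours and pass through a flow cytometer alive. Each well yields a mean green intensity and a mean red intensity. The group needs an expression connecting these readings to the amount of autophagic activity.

Let N be the amount of reporter at neutral pH, and let A be the undigested amount in acidic compartments. Acid quenches GFP, so green intensity is proportional to N, while red is proportional to N + A.

Delivery to autolysosomes therefore lowers green, and digestion lowers red. Their quotient tracks only N/(N + A). If digestion keeps pace with delivery and both pools shrink by a fifth, the quotient is unchanged despite real turnover. Each channel must be kept separate.

Define F as treated intensity divided by same-plate vehicle intensity, which removes the proportionality constants. Treatment also multiplies each channel by a nonspecific factor k, giving F(LC3 line) = kR, where R is the LC3-dependent change. Identically treated cells expressing mCherry-GFP without LC3 provide the estimate F(control line) = k. It follows that:

R = F(LC3 line) / F(control line)

Formation = 1 − R(GFP)

Degradation = 1 − R(mCherry)

Positive values beyond vehicle variation indicate activation, and negative values indicate inhibition.

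The algebra does not establish how soon red falls, and laboratories report mixed results. Measure this with a starvation time course, confirming that bafilomycin A1 largely blocks both losses.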